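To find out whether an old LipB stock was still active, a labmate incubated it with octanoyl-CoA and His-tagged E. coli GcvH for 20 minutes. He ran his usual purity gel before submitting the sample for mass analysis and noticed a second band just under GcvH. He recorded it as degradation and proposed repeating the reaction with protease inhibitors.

Keep that sample, because the extra band is probably what you set out to make. Octanoylated GcvH travels noticeably farther than apo-GcvH on 12% SDS-PAGE. Expecting an extra 126 Da to leave the band in place, or nudge it upward, fails for this small acidic protein. Quench fresh early and late aliquots in SDS loading buffer and run them on that gel type beside apo and no-enzyme controls. The lower band should build as the upper fades. Submit the intact-mass sample too, since it will distinguish octanoylation from clipping.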